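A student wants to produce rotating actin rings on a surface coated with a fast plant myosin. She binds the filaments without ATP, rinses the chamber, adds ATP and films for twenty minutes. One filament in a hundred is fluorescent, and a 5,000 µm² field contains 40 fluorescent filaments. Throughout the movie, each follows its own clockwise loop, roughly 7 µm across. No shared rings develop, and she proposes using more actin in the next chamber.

Movies like this arise when motors steer each filament to one side, but encounters are too infrequent to organise the filaments into groups. Adding actin is the usual remedy.

That remedy backfires on a surface already carrying several tens of filaments per square micrometre. There, crowding seems to hold filaments in streams along the direction of perfusion, so rings are late and scarce. Here, however, the density is 40 ÷ (5,000 × 0.01) = 0.8 filaments/µm². This is well below the 5–20 at which collective motion sets in, and the independent loops show that nothing is trapped in streams.

The student should therefore add actin as proposed. She can try about 2.4 µM filamentous actin, keep her binding and rinsing procedure, and adjust towards 15 filaments/µm², reducing the fluorescent fraction if counting becomes difficult. Her twenty-minute recording is long enough for a fast motor. From ten minutes onwards, she should look for rings that hold their position and turn clockwise, probably with diameters larger than the individual loops.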